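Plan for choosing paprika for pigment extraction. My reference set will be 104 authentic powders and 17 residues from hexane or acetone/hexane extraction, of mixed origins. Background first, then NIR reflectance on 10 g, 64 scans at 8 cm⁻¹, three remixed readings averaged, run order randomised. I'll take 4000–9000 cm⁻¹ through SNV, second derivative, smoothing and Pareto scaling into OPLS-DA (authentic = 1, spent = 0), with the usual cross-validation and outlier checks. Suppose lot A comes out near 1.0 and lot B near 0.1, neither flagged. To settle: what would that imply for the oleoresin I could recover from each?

Your two reference classes differ mainly in the material you want to recover. Hexane and acetone/hexane strip out oil along with the pigments dissolved in it, and that oil, roughly a tenth of the powder, gives clear C–H bands near 5800 and 4300 cm⁻¹. The score therefore has a direct physical link to extractable mass.

Residues can also differ in moisture, particle size and heat history, so the model might partly recognise processing. SNV and derivatives remove much of the scatter, but they do not cancel water bands. To reverse your ranking, however, those differences would have to outweigh the loss of most of the oil and move a lot across nearly the whole class separation without flagging it. That is unlikely with mixed-origin references. You can check that the loadings favour lipid bands over water near 5200 cm⁻¹.

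The other consideration is that oil and colour need not track each other. Carotenoids make up only a few tenths of a percent, so faded paprika could still score near 1, as might residue topped up with vegetable oil. Nothing you describe suggests re-oiling, but ordinary colour variation is large enough that the score cannot grade pigment strength.

I would choose lot A. It should give an ordinary oleoresin yield, roughly 8–15% by mass depending on seed content and solvent. Lot B looks largely extracted already and should give much less, probably a few percent at most, with little pigment. Its score of 0.1 does not mean exactly a tenth of A's yield, because you calibrated class membership. An ASTA colour measurement and a small extraction of A will give you the figures for pricing it.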